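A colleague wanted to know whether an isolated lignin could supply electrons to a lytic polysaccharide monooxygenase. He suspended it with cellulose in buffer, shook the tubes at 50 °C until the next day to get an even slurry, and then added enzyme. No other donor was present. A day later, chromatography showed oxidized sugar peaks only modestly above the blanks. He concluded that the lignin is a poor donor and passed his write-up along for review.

The conclusion is premature, chiefly because the enzyme went in a day late. Soaking sounds helpful, since small soluble phenolics appear to relay electrons from lignin. Yet a day of warm incubation with cellulose can lower the yield with all the liquid still present. Whether the lignin or the cellulose changes is unresolved. He should repeat the work as follows.

1. If there is a choice, pick a lignin of low molecular weight that is rich in free phenolic groups.
2. Keep it dry until use, and skip extra soaking or washing. The solid does not seem to replace lost phenolics readily.
3. Bring lignin, cellulose, buffer and enzyme together in one session, retaining both liquid and solids. This is the essential change. Make the gap between wetting and enzyme brief and uniform, and put off the entire setup if anything is delayed.
4. Begin with 10 mg/mL lignin, 2% w/v phosphoric acid swollen cellulose and 25 mg enzyme per gram of cellulose. Shake at pH 5 and 50 °C for 24 hours, adjusting for the enzyme.
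5. Include no-enzyme and no-donor blanks and a 1 mM ascorbate reference, then compare oxidized peaks by anion-exchange chromatography. Ascorbate should give more product and a few peaks of its own.
6. To find where the donor activity resides, assay whole lignin, its extract and the washed solid separately.

The timing advice rests on narrow evidence, and experience elsewhere is mixed. It may not extend to shorter or colder waits, or to reactions given peroxide or another reductant. He should therefore replicate his original schedule beside the new one, with equal time after enzyme addition, and calculate:

Ratio = (held peak area − its blank) / (fresh peak area − its blank).

His original schedule is acceptable only if that ratio is near or above one.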